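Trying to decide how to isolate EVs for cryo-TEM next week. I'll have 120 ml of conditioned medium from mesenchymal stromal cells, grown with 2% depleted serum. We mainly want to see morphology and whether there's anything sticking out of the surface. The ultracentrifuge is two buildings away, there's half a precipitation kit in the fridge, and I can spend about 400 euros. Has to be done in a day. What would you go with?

I'd use ultrafiltration followed by size exclusion, which is gentle on surface structures and takes about five hours. Skip the kit, since residual polymer and precipitated protein obscure the surface.

Clear the medium at 300 g for 10 minutes and 2,000 g for 20, then concentrate to 0.5 ml in 100 kDa centrifugal filters. Run it through a qEVoriginal or 10 ml Sepharose CL-2B column in filtered PBS. Pool the first 1.5 ml after the void, reconcentrate to about 30 µl and freeze that day on glow-discharged lacey grids, applying sample two or three times.

Order today and check prices, as one column plus filters may take most of your budget. If delivery fails, ultracentrifuge at 100,000 g for 90 minutes, accepting some clumping. Include unconditioned medium if you can, because depleted serum still contains particles.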